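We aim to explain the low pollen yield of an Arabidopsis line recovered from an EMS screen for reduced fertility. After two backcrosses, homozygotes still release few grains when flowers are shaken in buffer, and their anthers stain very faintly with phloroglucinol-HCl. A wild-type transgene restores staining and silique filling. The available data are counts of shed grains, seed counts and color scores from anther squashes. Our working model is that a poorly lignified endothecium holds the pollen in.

A quick conclusion that the mutation "likely impairs dehiscence" could mistake dead pollen for trapped pollen. Shed counts fall in either case. Phloroglucinol mainly reveals coniferaldehyde residues, so almost colorless anthers may still be lignified and open on time. The transgene could be repairing two unrelated effects of the mutation.

All comparisons will include wild type and at least three biological replicates.

Primary analyses

1. We will score opening in toluidine blue sections of buds and fresh flowers covering anther stages 11 through 13. Normal development gives an open septum at stage 12 and an open stomium at stage 13. Grains will be counted at every stage to catch late losses.
2. We will score contents in whole, Alexander-stained anthers, distinguishing purple grains with cytoplasm from green, collapsed remains.

Supporting analyses

3. Surviving pollen will be assessed for germination in vitro and for the proportion with three DAPI-stained nuclei.
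4. Endothecium autofluorescence will be recorded in cleared anthers at matched confocal settings, using 405 nm excitation and 420–530 nm detection. A preserved signal will suggest changed lignin composition, which only chemical analysis could prove. A diminished signal will support reduced deposition.
5. Mutant pistils will receive wild-type pollen, and failed seed set will indicate an additional female defect. Reciprocal crosses of heterozygotes with wild type will test for gametophytic effects, seen as significantly fewer than 50% heterozygous offspring.

Decision rule

We will accept failed dehiscence only if anthers containing pollen open late or remain closed. If they open normally and hold collapsed grains, we will attribute the low yield to abortion and describe the staining separately. Evidence for that second pattern is too limited to say how common it is, so we will presume neither outcome. Until the primary analyses are complete, our reports will say that lignin content or composition appears altered and that the cause of low release is unknown.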